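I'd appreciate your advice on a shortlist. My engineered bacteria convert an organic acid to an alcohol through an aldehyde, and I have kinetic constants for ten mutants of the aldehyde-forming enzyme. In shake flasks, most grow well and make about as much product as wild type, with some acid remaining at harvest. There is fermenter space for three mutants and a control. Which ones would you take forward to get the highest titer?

Include a slow one deliberately. At fermenter flux, excess aldehyde can poison cells and revert to acid, which flasks may conceal. Leftover acid therefore doesn't prove that you need more speed.

Keep mutants with normal growth and roughly wild-type titer or better, ignoring residual acid. Rank them by v = kcat × S/(Km + S) over plausible substrate concentrations S. Alongside wild type, run the best flask producer, the slowest you kept, and one filling the largest activity gap. Support for slow enzymes is limited, so compare growth, acid and product over time, and replicate the winner.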